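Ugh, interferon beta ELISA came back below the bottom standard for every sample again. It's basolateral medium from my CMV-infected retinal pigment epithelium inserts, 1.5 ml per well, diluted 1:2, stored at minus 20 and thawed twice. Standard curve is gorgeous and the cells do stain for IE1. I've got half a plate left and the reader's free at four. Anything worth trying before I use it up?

Don't spend the half plate on those samples again. There's probably very little interferon beta, because CMV suppresses it and 1.5 ml dilutes it.

1. Collect afresh at about 6, 12 and 24 hours, using the smallest volume your inserts allow.
2. Sample apically too, since secretion may be polarised.
3. Run it neat, either fresh or thawed once from minus 80, as your storage may have cost signal.
4. Include medium from poly(I:C)-transfected cells as a positive control.

If you run today, use just two strips for standards, your best samples neat, and medium spiked with standard. Poor recovery means matrix interference, so try making standards in medium.

If fresh samples are also blank, switch to IFNB1 and IFIT1 qPCR, which can catch a response below the ELISA's range.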